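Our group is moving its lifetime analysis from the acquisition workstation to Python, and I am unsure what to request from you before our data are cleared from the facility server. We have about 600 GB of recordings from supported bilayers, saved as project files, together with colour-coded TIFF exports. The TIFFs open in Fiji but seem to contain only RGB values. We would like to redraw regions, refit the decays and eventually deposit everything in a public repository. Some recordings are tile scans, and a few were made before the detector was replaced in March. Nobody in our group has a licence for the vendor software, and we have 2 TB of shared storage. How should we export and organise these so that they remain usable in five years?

Request the raw photon data for every recording, plus the untouched project files. Your RGB TIFFs are only pictures and cannot be refitted. Ask for PTU or SDT, depending on the system, which Python reads with ptufile or sdtfile. Failing that, ask for OME-TIFF stacks with a full decay per pixel and the time bin width recorded. Export on the licensed workstation, without extra binning or thresholds, keeping tiles separate with their stage coordinates.

Also request instrument response functions and reference dye recordings from before and after March, because each detector needs its own calibration. If the old response is missing, you can estimate it from the decays, but flag those fits. Save the repetition rate, pixel size, filters and a few vendor fits with their settings.

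Organise by date and sample, with read-only raw data separate from calibrations, regions and scripts. Add a README and a CSV listing each recording's lipid composition, temperature, detector, calibration file and checksum. Your 2 TB should hold the originals and photon files, but uncompressed decay stacks can be much larger. Keep a second copy elsewhere.

Before anything is deleted, refit an old recording, a recent one and a tile scan in Python, and verify all checksums. For deposition, the BioImage Archive suits data this size, with your code on Zenodo.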